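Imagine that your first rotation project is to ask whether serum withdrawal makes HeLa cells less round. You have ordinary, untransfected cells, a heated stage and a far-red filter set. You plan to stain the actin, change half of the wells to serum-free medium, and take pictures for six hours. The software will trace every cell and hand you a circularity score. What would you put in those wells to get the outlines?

Each score comes from a traced edge, and that edge is held in place by the very filaments you are staining. Many of you would choose SiR-actin. It grips those filaments and stabilises them, and six hours at just 100 nM can leave HeLa cells with aggregates and blebs. Boost the labelling with verapamil, and you may have blebs within the hour. Blebs add perimeter, perimeter is squared in the denominator of circularity, and so your stain should make cells score as less round.

Use SiR-XActin instead. Notice the X, because this is another molecule, with about a hundredth of the affinity. Give the cells 0.5–1 µM for two hours at 37°C, skip the verapamil, and do not wash. Put it in your serum-free medium too, or your outlines will fade.

We are relying on the developers' mostly qualitative evidence here, so rehearse all eight hours first. In transmitted light, do stained cells bleb more, or score differently, than cells given solvent alone? Check that in both media.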